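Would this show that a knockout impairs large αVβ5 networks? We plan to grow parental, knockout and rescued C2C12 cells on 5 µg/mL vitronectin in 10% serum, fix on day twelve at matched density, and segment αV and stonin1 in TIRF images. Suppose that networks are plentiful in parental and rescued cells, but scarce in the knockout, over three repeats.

Best answer: Relying on a receptor's ligand to deliver a large structure goes wrong if you look before it has had time to assemble. Vitronectin leaves even normal C2C12 cells without large networks during the first three days. Short experiments therefore call for fibrillar collagen I, which works within that window for reasons still unknown.

You have no such deadline. Vitronectin yields networks by about ten days, and you fix at twelve, with controls that would show the wait was sufficient.

So yes, you could conclude that losing the gene reduces networks under these conditions. Keep your coating and fixation day, and compare the areas outlined by αV and stonin1, which already include the large clathrin-free portion of each network.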